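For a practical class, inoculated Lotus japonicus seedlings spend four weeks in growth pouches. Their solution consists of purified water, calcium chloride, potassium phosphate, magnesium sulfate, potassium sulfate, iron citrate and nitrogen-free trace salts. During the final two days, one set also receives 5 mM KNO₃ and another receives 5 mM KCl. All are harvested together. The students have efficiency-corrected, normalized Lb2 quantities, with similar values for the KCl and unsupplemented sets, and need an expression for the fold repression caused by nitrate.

Begin with what each measurement represents. Write A for the Lb2 level in nodules without nitrate and B for the level after treatment. The quantity sought is A/B.

Normalized qPCR reports each level multiplied by an assay factor k. Treated samples therefore give kB. Controls give kA(1 − f), where f is the share of transcript removed by any nitrate in the base solution. Dividing cancels k:

control/treated = (A/B) × (1 − f).

The last factor matters when the base solution includes a little nitrate. At 0.5 mM, nodules still form, but Lb2 transcripts can fall by about half, and the ratio shrinks with them.

None of the ingredients in this class's base solution supplies nitrate. Hence f = 0, and the expression reduces to:

control/treated = A/B.

The ordinary calculation gives the full effect. The students should divide the unsupplemented mean by the KNO₃ mean and estimate uncertainty from independent pouches. Their common harvest date accounts for nodule age, and the KCl set accounts for added salt. They can report the ratio directly as Lb2 transcript repression.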